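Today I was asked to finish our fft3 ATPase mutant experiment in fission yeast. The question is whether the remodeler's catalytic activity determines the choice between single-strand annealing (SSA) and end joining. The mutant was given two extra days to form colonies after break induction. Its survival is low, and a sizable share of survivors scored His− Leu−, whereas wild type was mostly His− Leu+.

It is tempting to think the extra days make those Leu− scores safe. They don't, because even after longer growth a colony can carry rebuilt LEU2 and fail on the replica. I have no pathway assignment for this class yet.

My priority is therefore junction sequencing on twenty double negatives from each strain's nonselective plates, with parental and Leu+ DNA alongside. I'm looking for either intact LEU2 with the intervening segment deleted or an actual end-joining junction. Anything that won't amplify remains unknown. Support for this concern comes from few colonies, so I won't assume the answer.

The proportion with the SSA junction is f, reported with its binomial interval. My estimate becomes (His− Leu+ + f × His− Leu−) / total colonies, allowing for uninduced background.

Next I'll collect DNA through 24 hours and quantify both cutting and product, scaling product to each strain's final point. Late product could partly reflect late cutting. If junctions are normal, poor survival and slow product would support inefficient SSA, with no reason to claim a switch.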